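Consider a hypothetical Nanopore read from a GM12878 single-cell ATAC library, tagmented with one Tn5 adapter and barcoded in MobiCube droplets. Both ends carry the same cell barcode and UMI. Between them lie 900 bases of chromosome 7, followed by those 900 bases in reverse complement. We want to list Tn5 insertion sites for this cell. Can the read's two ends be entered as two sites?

Begin with an ordinary fragment running from insertion A to insertion B. It aligns once, and its ends mark two sites. In these libraries, such reads usually have matching UMIs when both tags are present, and rejecting them wastes good data.

Now trace this read. It travels from A along the chromosome, turns, and returns to A. Its outer ends therefore show one original end twice, whatever produced the turn. Entering both would double-count A. The usual treatment of a foldback artifact applies, so drop this read from the site list.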